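In small-angle X-ray scattering (SAXS) of formalin-fixed skeletal muscle, embedding in the methacrylate resin Technovit 9100 removes collagen's meridional D-period peaks. The equatorial myofibril (1,0) and (1,1) peaks survive, broadened, at about 1.4 times their native q, meaning spacings about 30% smaller. This rests on very little material, bovine muscle about 1 mm thick.

Expecting tough collagen's peaks to outlast the delicate muscle peaks therefore gets it backwards. So does extrapolating from ethanol alone, which removes the muscle peaks and leaves collagen's higher orders. In Technovit, segmenting by collagen peaks misses connective tissue, and fit windows at native positions miss or misassign the muscle peaks.

The collagen signal is lost at the embedding step: it survives the preceding formalin, ethanol and xylene. Why is unknown. The fibrils might lose their order, or the resin might hide their signal. Either way, missing peaks here are not evidence of missing collagen or disease.

Whatever your tissue or medium, test the complete protocol first. Scan three pieces from one source: unprocessed, withdrawn just before embedding, and fully embedded. This shows at which stage peaks vanish or shift. Include visible connective tissue, cover a wide q range, and use your intended thickness and exposure. Even untreated post-mortem muscle sometimes lacks myofibril peaks.

For tissue already in Technovit, look for peaks in summed meridional and equatorial profiles before fitting. For muscle, first try starting positions at 1.4 times your reference q, and confirm that the fitted positions have a ratio near √3. Two Gaussians are a workable fit. Report the spacings as altered by processing.

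Complete collagen peak loss is not general to embedding. Osmium staining with epoxy keeps strong peaks, with a period about 3.6% shorter. Promptly processed paraffin keeps weaker peaks, with a period about 2% shorter. Paraffin after prolonged formalin and ethanol storage leaves only faint collagen peaks, and muscle spacings over 30% smaller. Don't count on prompt processing to prevent that shrinkage. What happens in other methacrylates, after resin removal, or in tissues such as tendon isn't established.

If you need the native collagen period, measure unembedded tissue sealed against drying. Over 72 hours, refrigerated formalin, refrigerated phosphate-buffered saline and freezing all keep it within 0.25%. For near-native muscle peaks too, choose formalin, or saline with the tissue lifted out for scanning. Scanning under saline weakens them, as does freeze-thawing. If you must embed, commit to a medium only after your embedded test piece shows the peaks you need, with shifts you can accept.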